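Something can look absent simply because the handling didn't keep it. That connects two methods I've been reading about.

When worms are ground up without detergent, the spin that clears debris also pellets membrane-bound proteins. If a mutation moves more of a protein into that pellet, a blot of the liquid suggests depletion, although the animal has as much as ever.

With zinc, the protein vimentin forms large bundles visible by light microscopy. Electron microscope grids show only scraps, probably because the bundles fail to stick or are blotted away. Successful assembly looks like failure.

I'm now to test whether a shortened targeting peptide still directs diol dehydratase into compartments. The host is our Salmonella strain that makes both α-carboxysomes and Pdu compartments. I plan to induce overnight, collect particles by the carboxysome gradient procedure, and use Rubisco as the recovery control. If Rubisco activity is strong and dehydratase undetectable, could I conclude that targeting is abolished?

I'd be arguing from absence in a selected fraction, and recovering one component says little about another that may travel differently. My gradient sample is the worm supernatant or the grid, and Pdu particles are what it omits. Even normally targeted dehydratase would be undetectable, so I could reject a working peptide.

Each of these compartments' purifications recovers its own activity and misses the other's, despite similar size and shared shell proteins. The cause is unknown, so I can't borrow an explanation from worms or grids.

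I'll split cultures of both the shortened and full-length versions before lysis, run the carboxysome and Pdu protocols as written, and assay both enzymes throughout. I'll blame targeting only if shortening removes dehydratase from a preparation containing intact Pdu shells, while activity remains in the lysate and discarded soluble fraction.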